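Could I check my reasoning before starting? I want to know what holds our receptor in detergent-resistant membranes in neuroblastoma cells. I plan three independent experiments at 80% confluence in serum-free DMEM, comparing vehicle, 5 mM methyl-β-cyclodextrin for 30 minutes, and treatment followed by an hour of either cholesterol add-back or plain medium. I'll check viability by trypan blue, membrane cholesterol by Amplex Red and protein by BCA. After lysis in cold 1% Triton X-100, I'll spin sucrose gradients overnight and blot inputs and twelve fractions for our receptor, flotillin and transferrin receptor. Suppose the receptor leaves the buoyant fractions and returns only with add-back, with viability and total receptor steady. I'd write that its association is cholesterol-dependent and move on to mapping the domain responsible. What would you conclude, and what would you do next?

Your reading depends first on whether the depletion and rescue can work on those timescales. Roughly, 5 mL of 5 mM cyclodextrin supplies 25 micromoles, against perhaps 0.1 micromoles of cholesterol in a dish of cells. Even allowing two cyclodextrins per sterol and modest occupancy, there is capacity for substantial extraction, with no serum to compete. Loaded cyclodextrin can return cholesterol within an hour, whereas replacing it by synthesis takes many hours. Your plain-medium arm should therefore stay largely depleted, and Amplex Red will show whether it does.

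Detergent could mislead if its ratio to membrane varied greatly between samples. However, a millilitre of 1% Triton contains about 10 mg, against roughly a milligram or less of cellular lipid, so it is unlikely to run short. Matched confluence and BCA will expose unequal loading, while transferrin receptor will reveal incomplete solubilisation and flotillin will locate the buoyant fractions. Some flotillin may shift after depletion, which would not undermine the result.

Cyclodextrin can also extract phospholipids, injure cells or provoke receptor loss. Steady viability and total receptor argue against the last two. Does rescue exclude the first? It doesn't, because cholesterol orders membranes, so loading it could restore flotation even if losing phospholipids or sphingolipids had abolished it. What cyclodextrin removes varies between labs, so check your own cells.

Before mapping, add one dish per arm to each experiment and quantify membrane phosphatidylcholine and sphingolipids by thin-layer chromatography with standards, per milligram of protein, alongside Amplex Red. If only cholesterol falls and add-back returns it to baseline, your conclusion is supported. If other lipids fall too, the cause remains unidentified. If they stay low during rescue, or cholesterol overshoots, compensation is plausible. In those cases, and until you have measured, report the association as cyclodextrin-sensitive and restored by cholesterol loading.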